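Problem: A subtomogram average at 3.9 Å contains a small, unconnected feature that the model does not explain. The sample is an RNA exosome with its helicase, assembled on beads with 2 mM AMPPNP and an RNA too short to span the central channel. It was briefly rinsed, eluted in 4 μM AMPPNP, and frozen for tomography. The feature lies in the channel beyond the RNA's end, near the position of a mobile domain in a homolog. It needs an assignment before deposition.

Likely error: Building the homolog's domain may give a function to retained AMPPNP. Rinsing does not guarantee its removal from an empty RNA channel, whose basic residues and stacking surfaces can bind nucleotides.

Remedy: Count AMPPNP as a candidate on the strength of its assembly concentration. If the feature is isolated and as small as one nucleotide, fit AMPPNP before protein, and cross-check between half-maps. Describe a sound fit as probably arising from assembly at 2 mM. Such retention is poorly documented, so check by substituting the analog, and leave uncertain density empty.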